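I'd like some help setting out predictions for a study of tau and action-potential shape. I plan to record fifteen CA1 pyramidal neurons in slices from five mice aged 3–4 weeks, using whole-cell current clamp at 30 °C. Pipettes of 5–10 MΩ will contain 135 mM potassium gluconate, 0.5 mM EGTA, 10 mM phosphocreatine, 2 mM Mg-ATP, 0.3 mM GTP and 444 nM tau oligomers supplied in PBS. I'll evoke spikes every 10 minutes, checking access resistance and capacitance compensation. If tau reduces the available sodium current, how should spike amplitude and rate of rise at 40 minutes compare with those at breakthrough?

Tau first passes through tubes and pipette glass, where some may adsorb, especially if the solution is filtered after its addition. The remainder diffuses through the tip, reaching the soma over minutes and the axon later. The cellular concentration may therefore stay below 444 nM, but breakthrough provides a nearly unexposed baseline, and 40 minutes allows reasonable delivery. Partial loss would shrink the effect without reversing it.

PBS enters alongside tau while native cytoplasmic constituents leave. At roughly 1–2% of the pipette volume, PBS would add only 1.5–3 mM sodium, although a dilute stock would add more. ATP, GTP and phosphocreatine limit rundown, so healthy cells should drift only modestly, roughly a few millivolts in spike height. Such drift could imitate a small tau effect, but is unlikely to explain a large one or cancel it. Time-matched PBS recordings are needed to measure tau's share.

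Finally, the voltage signal returns through the pipette. Rising access resistance, including from aggregates at the tip, would filter the spike and imitate sodium-current loss. The planned checks address this, provided unstable recordings are excluded.

If tau reduces available sodium current, spikes at 40 minutes should be smaller and rise more slowly than at breakthrough. Maximum rate of rise should show the larger proportional fall, because it closely tracks inward current, whereas the peak is cushioned by its approach to the sodium equilibrium potential. The comparison should use the first evoked spike from a matched membrane potential, with the decline expected to exceed that in vehicle-filled cells.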